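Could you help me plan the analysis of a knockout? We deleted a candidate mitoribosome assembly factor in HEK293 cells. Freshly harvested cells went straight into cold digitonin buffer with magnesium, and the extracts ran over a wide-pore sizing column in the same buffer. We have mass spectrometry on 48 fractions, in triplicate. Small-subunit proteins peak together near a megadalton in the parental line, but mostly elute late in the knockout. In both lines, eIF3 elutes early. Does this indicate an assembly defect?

Yes, it supports a defect in assembly or stability. Late elution of these proteins can mislead when cells are fixed with formaldehyde and extracted in SDS, because matrix complexes may acquire too few covalent links to survive denaturation. Your extracts stayed native in digitonin, so survival never depended on crosslinks, and the parental peak shows that the buffer preserves the particle. You can read the profiles in the ordinary way.

1. Calibrate with native standards and mark the void volume.
2. For each small-subunit protein, calculate the share of its signal in the assembled peak, and compare the lines across replicates.
3. Compare total abundance as well, since unassembled subunits are often degraded.
4. Look for groups of proteins sharing an intermediate peak, which could represent a stalled precursor. Use both profile correlation and peak position.
5. Examine the large subunit to see whether the effect is specific.
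6. Re-express the deleted gene and check that the megadalton peak returns.

Measuring 12S rRNA would give useful independent support.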